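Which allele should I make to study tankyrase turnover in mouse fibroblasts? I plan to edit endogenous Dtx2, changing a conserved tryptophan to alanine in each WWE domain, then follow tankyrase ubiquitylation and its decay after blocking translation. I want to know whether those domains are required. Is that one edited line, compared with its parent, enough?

Best answer: People usually read a defective point mutant as proof of requirement, but altered domains and absent domains can behave differently. In HEK293T cells, overexpressed human DTX2 W24A/W114A fails to induce tankyrase fragment monoubiquitylation, while a WWE deletion works. Nobody can assume that for endogenous mouse protein or turnover, so test it. Compare parent, point mutant, knockout and a WWE-only deletion at similar soluble DTX2 levels in the expressing lines. If knockout changes your readout and the deletion behaves like the parent, the remainder suffices there, though intact protein may use the domains. Make the in-frame deletion too.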